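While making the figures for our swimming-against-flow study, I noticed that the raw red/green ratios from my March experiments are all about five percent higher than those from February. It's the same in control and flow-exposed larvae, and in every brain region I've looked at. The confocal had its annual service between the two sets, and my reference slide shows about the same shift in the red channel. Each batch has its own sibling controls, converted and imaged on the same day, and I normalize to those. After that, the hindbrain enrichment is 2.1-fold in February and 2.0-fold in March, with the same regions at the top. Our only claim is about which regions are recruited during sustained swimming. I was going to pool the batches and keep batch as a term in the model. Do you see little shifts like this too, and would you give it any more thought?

Small shifts like that are normal after a service, and I'd pool the batches exactly as you planned. A slight change in laser output, alignment or detector response can easily move one channel by five percent, and your reference slide independently points to the instrument.

A uniform change in red sensitivity multiplies every ratio by the same factor, so it cancels when you divide by same-day sibling controls. Enrichments of 2.1-fold and 2.0-fold, with the same regions on top, amount to a good replication of your claim. There's no need to reimage or apply a slide-based correction, and keeping batch in the model is sensible. With only two batches, make it a fixed effect.

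For the figure, plot the normalized values for individual fish with a different symbol for each batch, so readers can see the agreement. One sentence in the methods will cover it: "Red/green ratios were normalized to sibling controls converted and imaged on the same day, and batch was included as a fixed effect." Then carry on with the figures.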